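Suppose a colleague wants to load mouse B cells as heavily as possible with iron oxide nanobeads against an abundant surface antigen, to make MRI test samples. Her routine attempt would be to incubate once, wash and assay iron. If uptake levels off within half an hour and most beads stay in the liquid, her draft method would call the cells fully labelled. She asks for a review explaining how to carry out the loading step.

Her evidence would not establish full labelling. Human T cells and monocytes can stall at a third to a half of their attainable load of 150 nm HMX beads, with most beads unbound. Mouse B cells might too.

She should test a doubled dose and a further 30 minutes with fresh beads, subtracting matched antigen-negative controls. If neither adds iron, one incubation suffices. Otherwise, although one equally large and long incubation might serve, she should repeat pelleting and incubating with added beads until specific iron stops rising.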